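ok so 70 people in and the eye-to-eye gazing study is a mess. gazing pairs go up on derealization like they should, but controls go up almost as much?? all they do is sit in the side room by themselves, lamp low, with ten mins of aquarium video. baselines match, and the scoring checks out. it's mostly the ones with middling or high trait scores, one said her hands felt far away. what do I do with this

Your control is probably a mild induction. Ten minutes alone in dim light passively watching a calm video can produce derealization, especially in people with middling or high trait scores, and hands feeling far away fits that. The other candidate is that the questionnaire or briefing primes people to notice odd sensations.

Pause and run a quick check on 15 to 20 new people with middling or high trait scores. Randomize them to the current control or to reading a neutral factual article in the same room and lighting. Reading keeps the mind active and seems to cause little derealization, though it can raise absorption, so score those separately. If reading stays flat, it's the video. If both rise, turn the lights up, make the briefing neutral and bury the items among fillers.

For the main study, I'd use pairs reading without eye contact, matched to the gazers for room, lighting and duration. An easy joint task is a fallback. If your claim is about gaze specifically, you also need pairs in the same lighting as the gazers, simply looking elsewhere. That arm may rise too, and gazing has to beat it.

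Keep the 70. Report the planned comparison, adjusting for baseline and accounting for pairs, with the trait interaction labelled exploratory. Show each group's own change at low, middling and high trait scores. So far they show little advantage for gazing over dim, quiet viewing, but with both groups rising, that doesn't mean gazing has no effect. Run the new design as a separate phase, with an ethics amendment and fresh randomization to every arm, and give controls the same grounding and recovery check as the gazers.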